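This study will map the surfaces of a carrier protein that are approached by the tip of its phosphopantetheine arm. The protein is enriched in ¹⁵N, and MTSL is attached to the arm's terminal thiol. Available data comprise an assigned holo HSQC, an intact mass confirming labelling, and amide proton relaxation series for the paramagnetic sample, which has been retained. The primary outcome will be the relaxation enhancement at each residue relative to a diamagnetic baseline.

Distances could be overestimated if we accepted an ATSL baseline on the strength of its mass alone. That analogue can hold a mobile arm in two long-lived states of identical mass, splitting the peaks with the largest enhancements. Measuring one member of each pair would roughly double the intensity ratios.

The baseline will therefore come from the retained MTSL sample. After paramagnetic acquisition is complete, it will receive fivefold excess ascorbic acid from a 200 mM stock and stand for two hours at 25 °C. We will verify the pH, wait for recovered signals to plateau, and repeat the acquisition with unchanged settings.

Because support for this choice rests on a single protein, we will validate the baseline before fitting. Peaks will be counted against the holo spectrum, and shifts will be calculated as Δδ = √(0.5ΔδH² + 0.1ΔδN²). Doubling will disqualify the reference.

We will report Γ₂ = R₂(paramagnetic) − R₂(reduced). Bleached residues will be classed only as transiently within roughly 10 Å of the label. Broadening within about 12 Å of the attachment serine will not by itself count as docking.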